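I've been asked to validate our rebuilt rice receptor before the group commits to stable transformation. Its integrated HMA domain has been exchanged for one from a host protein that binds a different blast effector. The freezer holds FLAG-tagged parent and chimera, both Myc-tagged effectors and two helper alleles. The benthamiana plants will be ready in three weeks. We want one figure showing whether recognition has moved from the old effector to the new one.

The standard move would be to pull down parent and chimera and expect the old effector's band to vanish. The flaw is that I would be treating a whole receptor as though it were one domain. The retained regions may hold the old effector, directly or through plant proteins, and I could reject a perfectly good switch.

So my first job is cloning. I'll make a third receptor with the HMA removed and its neighbours joined, in time for the first infiltration. An unrelated effector would only tell me about general stickiness.

Next I'll run pilot input blots and even out the effectors. If one is far more abundant, its Agrobacterium may need diluting about tenfold, say from OD600 0.6 to 0.06. Association can survive dilution, so the deletion stays. Then I'll run all three receptors against both effectors together.

Meanwhile I'll purify the replacement domain and measure binding to each effector by calorimetry. For the new interaction, I also need a stable control protein that I have confirmed does not bind in vitro. I can't just trust an interface mutant, because a broad interface may tolerate several substitutions.

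The verdict will come from separate cell death assays with the helper, including patches without effector and patches without helper. If the chimera fires without an effector, I'll try our second helper allele.

If the old effector comes down with the deletion, fails to bind the purified domain and causes no death with the chimera, I'll call it unproductive association elsewhere. If the new effector gains a band, binds directly and triggers death, I'll call that engineered recognition.

The precedent is only qualitative, from two rice receptors expressed transiently, so my deletion lanes must show whether ours behaves this way. Even then, I won't have located the contact or excluded a weak contribution from the new domain.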